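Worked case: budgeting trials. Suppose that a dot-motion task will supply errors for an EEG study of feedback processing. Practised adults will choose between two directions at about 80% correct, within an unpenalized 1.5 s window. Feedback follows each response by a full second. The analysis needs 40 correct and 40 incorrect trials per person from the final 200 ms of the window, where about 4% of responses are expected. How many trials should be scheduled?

Overlap between movement and feedback potentials is the customary concern, but the one-second delay largely separates them. The budget depends more on the fact that all the wanted trials lie just before a predictable cutoff. When people know that an opportunity is about to close, they probably relax their standard of proof, so that their last choices are poorly informed.

Here that would alter the mix of correct and incorrect trials. A planner using a truncated fixed-bound model might assume that late accuracy levels off at 70%. Errors would be the scarce category, and 40 of them would require about 133 late responses, or 3,300 trials. If late accuracy were nearer 55%, about 89 late responses, or 2,200 trials, would do. The planner would have booked half as much recording again as was needed, and might also treat late correct responses as informed choices when many were lucky.

The working expectation should be that even an unpenalized window can bring accuracy gradually down to roughly 50% at the deadline, with very few omissions. A 200 ms bin includes earlier responses and will average somewhat higher, so 2,200 trials is a reasonable provisional figure. Because findings vary among laboratories, pilot the task after full practice. Count omissions, fit a piecewise logistic curve to estimate accuracy at 1.5 s, and fix the bookings from the pilot's actual yield of late errors and late correct responses.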